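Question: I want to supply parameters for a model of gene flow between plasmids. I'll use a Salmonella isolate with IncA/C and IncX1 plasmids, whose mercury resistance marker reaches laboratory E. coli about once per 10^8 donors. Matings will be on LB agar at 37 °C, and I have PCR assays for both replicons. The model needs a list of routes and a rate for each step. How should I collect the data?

Best answer: Your list will be inferred from whatever grows at the end of a process that almost always fails. In such cases the few successes may be structural accidents of several kinds, and the mixture you see can depend on the cell that collects them. One overall frequency may also hide a slow step followed by a fast one.

Here the candidate accidents are plasmid fusion and transposition onto IncX1. A single E. coli strain could show you only one, leaving your model short of a route and treating a highly mobile product as sluggish.

Recipient choice can change the products recovered, even between two recA⁻ strains. The effect is unexplained and isn't found consistently elsewhere, so build in a test. Mate about four independent donor cultures with each of three counterselectable recipients, such as DH5α, HB101 and a non-K-12 laboratory strain. Type 20–30 colonies apiece for the marker and replicons, and compare their plasmids with the donor's. Keep the proportions separate, and don't enter them as natural rates.

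Next, transform each product into a shared plasmid-free host and re-mate into a common recipient and the original one. If the frequency leaps, model rearrangement and conjugation as two steps. Estimate the first, roughly, by dividing the first-round frequency by the conjugative plasmid's own transfer frequency.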